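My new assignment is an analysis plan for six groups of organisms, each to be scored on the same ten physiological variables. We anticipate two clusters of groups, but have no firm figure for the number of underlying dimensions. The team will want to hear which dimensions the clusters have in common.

Matching two separate solutions is tempting, but moderate noise often pushes exactly shared components under .95 congruence, even with rotation designed to maximize it. Failing that threshold wouldn't show a difference.

I need a joint fit, with variables standardized within groups, some loadings equal throughout and the others free by cluster. My weak point is the unknown total. Simulated recovery of the shared count is near nine in ten when it's known, but around even odds when a scree test picks it. I'll search the literature first. Failing that, I'll use the scree of models with nothing shared, which often undercounts weak components, and compare the next-best total for interpretability.

Those rates apply to dozens of groups and aren't established for six, so I must look closely at my own curve. For each candidate total, I'll plot explained variance from entirely common to entirely specific. Close resemblance can masquerade as sharing, so I won't write "identical." I'll call dimensions shared only where letting them differ barely improves the fit.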